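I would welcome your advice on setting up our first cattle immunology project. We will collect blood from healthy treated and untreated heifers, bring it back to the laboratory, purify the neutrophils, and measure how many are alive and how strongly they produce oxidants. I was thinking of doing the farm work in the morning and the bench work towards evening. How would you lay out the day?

Put the bench work directly after the bleeding, with purification starting within three hours of the first heifer. Refrigeration won't carry these cells until evening. Expect about nine in ten to be viable after a three-hour hold, and eight in ten after six, when oxidant production is also lower. At twelve hours, at least a third stain as apoptotic.

Use either ACD or EDTA, maintain 4°C, and spread the recorded waits evenly over both treatments. Before adopting any longer hold, confirm it against tubes from the same bleeds processed immediately.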